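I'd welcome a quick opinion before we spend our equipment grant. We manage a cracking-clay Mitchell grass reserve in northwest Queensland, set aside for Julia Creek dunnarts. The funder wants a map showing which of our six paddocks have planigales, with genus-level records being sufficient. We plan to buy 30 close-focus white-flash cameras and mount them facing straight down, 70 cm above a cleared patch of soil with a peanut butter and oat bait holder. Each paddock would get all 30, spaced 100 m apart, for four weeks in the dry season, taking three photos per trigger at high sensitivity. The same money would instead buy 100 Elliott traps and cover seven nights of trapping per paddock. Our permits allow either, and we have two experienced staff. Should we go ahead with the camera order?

The map needs a reliable presence record per paddock, so I need to consider what stands between a planigale in a soil crack and an identified photograph. First it has to come up and cross the patch. Planigales spend much time below ground, but they also forage on the surface, and 30 cameras for 28 nights gives 840 camera nights per paddock. Ants may take the bait, though a holder slows that and passing animals can still be recorded.

Next it has to trigger the sensor. An animal of typically five grams or so is a small target, but 70 cm, bare ground and high sensitivity are favourable conditions, and cool nights give good thermal contrast. Six rotations do take 24 weeks, so a late start risks poorer detection on warm soil in the last paddocks.

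Then the image could be mistaken for something else. Separating planigale species would be doubtful, but genus is enough. Adult Julia Creek dunnarts are far larger, and young dunnarts, stripe-faced dunnarts and house mice have more prominent ears and lack the flat, triangular head. Three sharp, white-flash frames at a fixed height should show size and shape well enough, and ambiguous visits can be discarded because one clear record establishes presence.

Would Elliotts do better? They put the animal in the hand, but give 700 trap nights per paddock within a single week, and planigales are often too light to trip the treadle. They also commit two people to 42 mornings of trap checks, with welfare costs for the dunnarts, to gain detail the funder does not need.

I am fairly confident the cameras are the right purchase, so I would place the order. I would start the rotation early in the dry season and label any blank paddock as "not detected" on the map.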